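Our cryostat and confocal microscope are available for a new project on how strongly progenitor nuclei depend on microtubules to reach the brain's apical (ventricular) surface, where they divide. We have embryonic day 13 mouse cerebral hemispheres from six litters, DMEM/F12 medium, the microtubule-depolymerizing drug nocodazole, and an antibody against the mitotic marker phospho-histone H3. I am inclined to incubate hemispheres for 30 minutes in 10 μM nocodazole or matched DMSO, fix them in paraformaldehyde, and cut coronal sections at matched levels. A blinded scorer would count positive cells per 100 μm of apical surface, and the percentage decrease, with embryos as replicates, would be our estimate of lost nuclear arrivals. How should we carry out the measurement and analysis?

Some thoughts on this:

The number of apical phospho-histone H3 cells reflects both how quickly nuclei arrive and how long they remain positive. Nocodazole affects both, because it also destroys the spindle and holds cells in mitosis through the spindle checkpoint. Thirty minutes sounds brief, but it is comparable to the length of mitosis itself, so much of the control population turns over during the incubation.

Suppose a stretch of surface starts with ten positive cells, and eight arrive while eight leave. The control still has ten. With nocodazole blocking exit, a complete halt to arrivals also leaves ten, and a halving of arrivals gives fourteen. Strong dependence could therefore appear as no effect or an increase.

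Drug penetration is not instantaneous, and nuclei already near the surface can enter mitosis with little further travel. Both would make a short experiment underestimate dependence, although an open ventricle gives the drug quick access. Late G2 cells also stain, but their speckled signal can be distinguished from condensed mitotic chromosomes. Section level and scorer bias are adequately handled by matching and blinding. The denominator remains unexamined. Counting per 100 μm presumes that the drug leaves the surface length alone, yet microtubules also support the elongated shape of progenitors. If those cells shorten and widen, mitoses move apart. Fourteen cells on a surface stretched by a quarter would read as about eleven, hiding most of the gain.

Reasoning only raises that possibility. It took experiments, so far limited, to find that brief nocodazole can thin the wall and lengthen its apical surface by roughly this amount. Not every laboratory finds it, so measure it yourselves.

Give one hemisphere of each embryo nocodazole and its partner DMSO, and have the blinded scorer trace the whole apical length between the same anatomical landmarks. Multiply treated density by the ratio of treated to control length, carrying that ratio's error into an analysis blocked by litter. Look at endfeet en face for spreading across the section plane too. This should remove the dilution, but delayed mitotic exit means any residual decrease suggests impaired migration without quantifying lost arrivals.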